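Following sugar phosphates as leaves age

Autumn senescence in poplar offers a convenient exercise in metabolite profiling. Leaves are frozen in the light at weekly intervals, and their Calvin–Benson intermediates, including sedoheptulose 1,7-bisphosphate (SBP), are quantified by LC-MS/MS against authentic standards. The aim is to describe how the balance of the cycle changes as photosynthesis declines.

Establish that SBP participates in the cycle before interpreting it. In maize and cassava, much of its signal comes from inactive or indistinguishable material that standards cannot reveal, so poplar needs checking at each age. Feed ¹³CO₂ under growth conditions until labelling plateaus. If SBP stays partly unlabelled while neighbouring intermediates label strongly, estimate its active amount as total × (1 − m₀), where m₀ is the unlabelled fraction after natural-abundance correction. This assumes complete turnover of the active pool. Where labelling is impractical, accept only trends in the profile that survive omitting SBP.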